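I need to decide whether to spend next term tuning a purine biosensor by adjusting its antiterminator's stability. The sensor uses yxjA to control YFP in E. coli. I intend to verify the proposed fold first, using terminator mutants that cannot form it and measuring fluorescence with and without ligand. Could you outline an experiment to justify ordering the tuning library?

Most people would begin by flipping every shared pair across the terminator stem. In your system that gives constant brightness despite intact complementarity, so you might cancel a sound project.

Instead, flip one, two and three pairs inward from each end of the overlap, comparing each construct with the original sensor. Before counting a bright mutant against the fold, retest it and the original with the aptamer and upstream antiterminator strand removed. If only the original is dim, the mutant terminator leaks. Once a small change holds YFP low with and without ligand, stop mutating and order the library.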